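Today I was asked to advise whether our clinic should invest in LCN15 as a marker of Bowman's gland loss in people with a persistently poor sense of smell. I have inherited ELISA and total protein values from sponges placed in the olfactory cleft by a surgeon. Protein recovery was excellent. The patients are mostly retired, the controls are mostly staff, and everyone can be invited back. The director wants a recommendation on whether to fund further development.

Any recommendation depends on whether these values represent olfactory secretions. The surgeon's accuracy and the excellent recovery do not settle that. Olfactory mucosa is discontinuous and hard to reach, so the sponges may hold mainly respiratory mucus. That could hide a real deficit or create an apparent one. A small head-down lavage should give around ten times as much LCN15 relative to protein, so I will collect afresh before advising.

1. I will recruit controls matched for age, because normalized LCN15 can be lower in older people even when smell is normal.
2. I will have each person kneel face down, forehead against the floor, and deliver 1 mL of saline at 37°C into one nostril.
3. After they have stayed there for one minute, I will have them stand while I catch the fluid in a tube.
4. I will freeze the tube at once in liquid nitrogen and store it at −80°C.
5. I will obtain respiratory mucus by leaving a sponge in the nostril for ten minutes.
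6. I will measure total protein, start the ELISA at about 2.5 µg/mL of protein, and adjust with a dilution series. Any confirming western will start at about 2 µg per lane.
7. I will divide LCN15 concentration by total protein concentration to cancel the added saline.
8. I will calculate enrichment as the lavage ratio divided by the respiratory ratio. In healthy controls I expect tens of fold, and if it is low I will check posture first.

Anyone unable to hold the position can give a sponge sample, which I will analyze separately. I cannot treat a seated rinse as equivalent.

The evidence for lavage is narrow and its explanation untested, so in the first few controls I will also take a cleft sponge from the other side and compare enrichment. Once the sampling holds up, I will base the funding advice on how well lavage ratios separate patients from controls of similar age.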